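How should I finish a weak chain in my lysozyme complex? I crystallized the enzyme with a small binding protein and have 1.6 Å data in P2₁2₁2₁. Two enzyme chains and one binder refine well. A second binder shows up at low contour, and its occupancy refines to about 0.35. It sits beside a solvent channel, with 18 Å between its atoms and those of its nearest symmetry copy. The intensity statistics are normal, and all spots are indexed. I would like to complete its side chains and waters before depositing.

Build it in your present cell, at partial occupancy.

A chain with occupancy near one-third needs special handling when it overlaps its own symmetry mate. The map then shows two superimposed molecules, which no contour level can separate. In that case it helps to rebuild at full occupancy in a temporary tripled cell, with reindexed data and free-R flags extended to the unmeasured reflections, so that REFMAC5 fills them in.

Your binder is 18 Å from its nearest copy, so its density is weak but belongs to one molecule. A supercell would have nothing to separate and would only add model bias. Proceed as usual:

1. Finish the well-ordered chains and their solvent, since better phases improve the weak region.
2. Superpose the good binder on the weak density and fit it as a rigid body.
3. Give the whole chain one occupancy, starting at 0.35. Refine it as a group in REFMAC5, with NCS restraints to the good binder and your existing free-R flags. Occupancy and B factors are correlated, so check that the interface B factors resemble those of the contacting enzyme atoms.
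4. Inspect it in Coot with the 2mFo−DFc map at roughly 0.4σ to 0.5σ, alongside the difference map. Correct side chains where the density supports a change, and avoid forcing unsupported loops into noise.
5. Add waters only at peaks with sensible hydrogen bonds. Those that depend on the binder should share its occupancy. Remember that solvent fills this site whenever the binder is absent.
6. Validate geometry, rotamers and R-free. Check doubtful segments by omitting them, refining and seeing whether their density returns.

Deposit that model with a remark explaining the partial occupancy.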